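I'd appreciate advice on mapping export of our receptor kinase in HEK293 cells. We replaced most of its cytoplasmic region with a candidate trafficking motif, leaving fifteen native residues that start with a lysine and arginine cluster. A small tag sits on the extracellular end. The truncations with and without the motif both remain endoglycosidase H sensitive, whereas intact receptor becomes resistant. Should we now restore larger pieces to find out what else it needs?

Transmembrane helices are seated partly by positive residues on their cytoplasmic side, so retention of a truncated protein can reflect where it was cut. When those residues have been deleted, the first job is to return them, alone and together with the motif, because export may depend on the combination. Your fifteen residues include the native basic cluster. That concern does not apply, and larger add-backs are the right next move.

Make a nested series extending from your present endpoint, choosing boundaries that keep folded domains whole. Prepare each length with and without the motif, and leave the extracellular tag unchanged. Express them at similar levels beside the intact receptor.

For each, run untreated, endoglycosidase H and PNGase F samples, the last showing the fully deglycosylated position. Divide the resistant signal by total receptor signal in the endoglycosidase H lane. A segment that raises this fraction is a candidate contributor to folding or export. Meanwhile, you can report that the motif does not suffice for exit from the endoplasmic reticulum in your current truncation.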